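A worm biologist would naturally assume that a fatty acid mixed into food gets into the worm. Yet the free acid can fail to rescue deficient animals while its methyl ester succeeds, possibly because the ester crosses membranes better.

Similarly, a fully dissolved insecticide can seem harmless to citrus psyllids, which are small sap-sucking insects, until a trace of surfactant is added, probably helping it across their waxy surface. In both cases, the manner of delivery makes an effective agent look useless.

Exercise.

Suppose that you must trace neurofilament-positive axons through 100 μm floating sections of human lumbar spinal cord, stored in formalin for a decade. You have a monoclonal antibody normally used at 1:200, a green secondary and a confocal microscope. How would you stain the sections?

Solution. The antibody is the agent, and cross-linked tissue stands where the membrane or wax did. Archived brain can label only superficially after one incubation, probably through slow diffusion or antibody depletion. Suspect this in cord, where continuous axons would seem to end.

The remedy known from brain involves no reformulation, retrieval or clearing, only resupply. Reduce autofluorescence with 18–24 hours of ultraviolet light, then permeabilize and block. Give three 72-hour incubations at 4 °C, each in fresh primary at 1:200, and two two-hour incubations in fresh secondary. Because cord is untested, also give adjacent sections one or two primary rounds, and keep the shortest schedule that shows continuous axons at every depth.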